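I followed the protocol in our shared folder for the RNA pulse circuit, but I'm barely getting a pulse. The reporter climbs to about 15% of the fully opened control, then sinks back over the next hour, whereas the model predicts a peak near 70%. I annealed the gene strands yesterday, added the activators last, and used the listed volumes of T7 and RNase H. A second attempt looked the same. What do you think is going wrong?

My best bet is too much RNase H activity relative to T7. The rise and fall suggest that the circuit is basically working, but RNA is being removed before enough accumulates. Listed volumes transfer poorly because activity varies between lots and T7 weakens with age, and a repeat with the same tubes would look identical. Compare your stocks' U/µL with those the protocol assumed.

The quickest test is one run with RNase H at zero, a quarter, half and the full amount, plus a well with double T7. Predilute the enzyme so you aren't pipetting fractions of a microlitre. If the peak grows as RNase H drops, choose the level that gives good height and still recovers. Expect a broader pulse.

If it stays low without RNase H, the next suspect is weak transcription. Run only the reporter-driving gene with its activator and reporter. A slow rise points to tired T7, old DTT or NTPs, too little magnesium, or incompletely activated gene. Try fresh enzyme and buffer, keep magnesium at least 5 mM above total NTP, and check the anneal and activator binding on a native gel. If those are fine, see which strand the activator completes. A promoter nicked at −12 transcribes more slowly with the nick on the nontemplate strand, so that layout may need more gene or the nick moved to the template strand. Annealing yesterday and adding activators last are both fine.

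If that gene is fast alone, the shutoff is probably arriving early, or an excess strand is absorbing the RNA. If your circuit has an inhibitor gene, halve it and recheck its concentration. Leaky transcription can build up inhibitor while the mix waits for activators, so keep that wait short and consistent. Excess free quencher strand can also soak up output, which would show as a lag in the single-gene test.

Include a well with a known amount of synthetic DNA opener, about half the reporter concentration, which should read near 50% of your control. If tuning still falls short, measure production and degradation separately and put those rates into the model, since its 70% probably reflects someone else's enzymes. Then record the working lots and amounts in the shared protocol.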